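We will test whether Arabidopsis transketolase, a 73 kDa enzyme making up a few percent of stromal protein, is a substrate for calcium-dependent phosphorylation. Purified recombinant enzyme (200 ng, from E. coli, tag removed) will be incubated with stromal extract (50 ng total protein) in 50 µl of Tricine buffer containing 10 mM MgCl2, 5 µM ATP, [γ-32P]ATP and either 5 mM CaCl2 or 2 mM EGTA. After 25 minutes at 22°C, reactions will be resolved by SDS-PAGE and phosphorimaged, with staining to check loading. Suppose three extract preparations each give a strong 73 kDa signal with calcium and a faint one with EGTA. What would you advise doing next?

A kinase molecule entering this reaction meets mostly recombinant transketolase. The added 200 ng is about 2.7 pmol, whereas a few percent of 50 ng of extract is only 1–2 ng, or roughly 20 fmol. Native transketolase would run at the same position and could be labelled, but it is outnumbered at least a hundredfold. To dominate the band, it or another similarly sized stromal protein would have to be a vastly better substrate. That is possible if the recombinant protein is badly folded, but it is an unlikely explanation for a strong signal.

Over the next 25 minutes, transketolase sits in mild buffer at 22°C with about 250 pmol of ATP and very little extract to consume it. In the EGTA tube, magnesium remains largely free, so the kinase still has MgATP and the faint band reasonably reflects calcium removal. In the other tube, both proteins experience far more calcium than the stroma normally contains. This leaves physiological sensitivity open, without undermining calcium dependence in vitro.

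The result is best read as calcium-dependent phosphorylation of the added transketolase by a stromal kinase. The next step is to map the site by tandem mass spectrometry in a scaled-up reaction with unlabelled ATP, then test whether an alanine substitution removes the signal. Extract-only and enzyme-only lanes can accompany that experiment as simple confirmation. A titration of buffered free calcium from submicromolar to tens of micromolar would then show whether the response could operate in chloroplasts.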